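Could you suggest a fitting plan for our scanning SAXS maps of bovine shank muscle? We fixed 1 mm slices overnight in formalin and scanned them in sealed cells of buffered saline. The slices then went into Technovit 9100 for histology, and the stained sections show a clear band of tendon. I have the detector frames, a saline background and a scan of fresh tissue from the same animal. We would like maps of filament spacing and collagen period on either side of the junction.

Technovit 9100 matters when the X-rays pass through tissue already embedded in it. Collagen reflections can then disappear, and the muscle peaks move to about 1.4 times their native q. Your slices were scanned wet, before embedding, so the resin cannot have affected these frames. Formalin and saline leave both sets of peaks near native positions, and the ordinary analysis applies.

1. Correct for transmission and subtract the saline background. Find the fibre direction in each pixel, then extract an equatorial profile across the fibres and a meridional profile along them.

2. Locate the muscle (1,0) and (1,1) peaks in your fresh reference. Expect them near 0.17 and 0.30 nm⁻¹, although even fresh tissue sometimes lacks them.

3. Use those positions directly as starting values, and refine them on summed equatorial profiles from the fixed slices.

4. Fit two Gaussians plus background in each pixel, leaving room for the centres and widths to vary. Convert the centres to spacings with d = 2π/q. A (1,0) peak at 0.17 nm⁻¹ corresponds to about 37 nm.

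5. Sum the meridional profiles over the tendon and locate the collagen orders at q = 2πn/D, starting with D near 67 nm. Fit the fifth and sixth per pixel, near 0.47 and 0.56 nm⁻¹, because the third can overlap muscle scattering. Calculate D = 2πn/q.

6. Confirm that the muscle positions have a ratio near √3 and that their scattering lies perpendicular to the fibres. Compare the sixth-to-fifth collagen intensity ratio with the fresh reference, since an increase would suggest drying in the cell.

7. Plot both maps, leave pixels without a detectable peak blank, and align them with the histology using landmarks.

Report the results as measurements of hydrated, formalin-fixed tissue. They need no adjustment for the later embedding.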